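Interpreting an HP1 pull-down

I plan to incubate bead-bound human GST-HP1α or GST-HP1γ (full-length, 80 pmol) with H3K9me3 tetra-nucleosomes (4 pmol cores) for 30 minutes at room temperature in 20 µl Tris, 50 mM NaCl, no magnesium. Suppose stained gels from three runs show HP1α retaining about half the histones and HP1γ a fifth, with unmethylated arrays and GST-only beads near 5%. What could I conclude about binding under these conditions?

The obvious reading is that both isoforms recognise H3K9me3 on these arrays and that HP1α retains them better. Subtracting the 5% background leaves about 45% against 15%, a roughly threefold difference. The unmethylated arrays show that retention depends on the mark, and the GST-only beads show that it depends on HP1.

GST dimerises, which could undo that reading if it gave one isoform an artificial two-handed grip on the array. That would matter most when comparing isolated chromodomains, or a monomer with a dimer. Here, both full-length proteins already dimerise through their chromoshadow domains, both carry the same tag, and both are displayed at the same loading on beads that offer multiple contacts anyway. Any extra avidity should push both in the same direction, so the tag is an unlikely source of a threefold gap.

Retention on beads reflects both binding and survival through any washes, so the ratio is not a ratio of dissociation constants. It also describes the relatively extended arrays expected at 50 mM NaCl without magnesium.

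The straightforward reading holds. Under these conditions, both isoforms bind tetra-nucleosomes in an H3K9me3-dependent way, and HP1α binds them substantially more effectively than HP1γ.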